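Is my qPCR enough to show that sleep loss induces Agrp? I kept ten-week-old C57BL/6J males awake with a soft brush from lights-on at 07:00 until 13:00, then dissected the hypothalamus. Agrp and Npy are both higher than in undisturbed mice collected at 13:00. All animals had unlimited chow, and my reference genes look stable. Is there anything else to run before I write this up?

The usual first move is to add pair-fed controls, but that only equalizes food. Sleep-deprived mice can eat as much as sleepers and still end up roughly 5% lighter, and both your genes respond to energy deficit.

Findings vary between labs, with intake anywhere from unchanged to over double, so see what your animals do. Weigh them at 13:00 on two baseline days and after deprivation, then subtract each animal's baseline mean. Measure chow eaten, accounting for crumbs.

If they lose weight, repeat your two groups and add a third that is left to sleep with water but no food from 07:00 to 13:00. Adjust that restriction in a pilot until the losses agree, and record sleep, because hunger can disturb it. Dissect without refeeding. You could also supplement deprived mice, with sleeping controls on the same diet, and verify that weight holds.

If they overeat, match intake or take food from both groups. Keep weighing, as they could still be in deficit.

Should fasting alone reproduce your Agrp rise, you cannot yet attribute it to lost sleep.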